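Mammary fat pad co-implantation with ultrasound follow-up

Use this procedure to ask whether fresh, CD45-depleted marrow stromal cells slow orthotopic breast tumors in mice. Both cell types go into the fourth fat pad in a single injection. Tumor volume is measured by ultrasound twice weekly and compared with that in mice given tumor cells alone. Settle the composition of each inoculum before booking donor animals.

1. Keep tumor cell numbers constant so that groups are comparable.
2. Start with one stromal cell per ten tumor cells, because suppression evident there can dwindle at equal numbers and vanish at two per tumor cell.
3. If a high ratio does nothing, lower the stroma to one per ten first. Adding more can keep the effect hidden.
4. Check ratios of 0, 0.1, 1 and 2 in your model, then repeat the best. The dose pattern rests on one melanoma model, and other laboratories' findings are mixed.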